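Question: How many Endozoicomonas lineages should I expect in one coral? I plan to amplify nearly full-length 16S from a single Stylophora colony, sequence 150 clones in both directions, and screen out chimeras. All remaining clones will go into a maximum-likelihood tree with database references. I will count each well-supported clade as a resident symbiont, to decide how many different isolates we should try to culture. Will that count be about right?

Best answer: Most people would worry about chimeras creating extra branches, but your screen already addresses those.

What concerns me is that you are counting molecules and reporting organisms. When a genome carries several unlike versions of a marker, each sampled molecule reveals only one. Versions from the same cell can land far apart on a tree, each beside its counterparts from other strains. Their differences are real, so bootstrap support can be excellent.

Your clones are those molecules, and Endozoicomonas can carry divergent 16S copies. Expect the count to err upward, by an amount nobody can specify beforehand. You could spend months trying to culture a second symbiont that is already in your freezer.

Start by aligning your clones and references of at least 1,400 bases with individual copies from complete genomes or cloned isolates. Find blocks of differences that separate copies within a strain and recur across strains. Your coral clones alone cannot tell you this, and there is no established identity cutoff.

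Assign every clone and reference to a type, setting ambiguous ones aside. Roughly a third of Endozoicomonas sequences can fall outside the dominant type, so analyze any substantial second type separately, without adding the counts together. Even within one type, inference methods can disagree on about two-thirds of splits. Run parsimony and Bayesian analyses alongside likelihood, and count lineages, or call them host-specific, only where all three agree.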